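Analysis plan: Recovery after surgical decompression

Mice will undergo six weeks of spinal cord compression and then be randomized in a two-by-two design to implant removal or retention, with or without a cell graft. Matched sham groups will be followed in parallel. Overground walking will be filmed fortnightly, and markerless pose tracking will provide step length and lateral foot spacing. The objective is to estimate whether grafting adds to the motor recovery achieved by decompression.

Primary outcomes will be terminal swimming speed, chosen for minimal weight bearing, and rotarod latency, both referenced to shams and modeled on graft, decompression and their interaction. Rod exposure will be confined to the endpoint to avoid possible rehabilitation effects.

Kinematics will be secondary, because grafts could improve capacity while causing hypersensitivity, allowing guarded walking to disguise benefit as harm. Von Frey and tail flick results from each filming visit will be reported separately. Because its evidential basis is slight, any attribution to guarding will remain provisional pending repeat tracking with non-sedating analgesia.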